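When a signal depends on a step that the activity itself can do without, some active samples read as blanks. Biochemists screen amino-acid-activating enzyme domains by following radioactive label into ATP, which happens only when the reaction reverses. Some working domains give nothing, probably because they scarcely run backwards. A chemical trap for the forward product avoids that requirement.

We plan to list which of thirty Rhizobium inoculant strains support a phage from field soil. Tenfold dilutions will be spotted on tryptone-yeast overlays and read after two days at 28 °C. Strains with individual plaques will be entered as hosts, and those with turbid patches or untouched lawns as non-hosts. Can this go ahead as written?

This scoring also contains a dispensable step, so its errors would favour inactivity. Producing phage is the forward reaction, and spreading visibly before the lawn matures is the additional demand. Klebsiella isolates can meet the first and fail the second. We should suspect the same of Rhizobium, or we may recommend an inoculant that multiplies the phage. Turbid patches can also arise without replication, so simply calling them positive won't do.

A patch without plaques is unresolved until titre change has been measured in liquid.

1. Enter such strains as "zone only".
2. Infect exponential-phase broth cultures at about 0.1 phage per cell and take a starting titre. Include sterile medium with phage, each strain alone, and the infected propagation strain.
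3. Shake at 28 °C for 24 hours, extending this if the positive control needs longer.
4. Remove cells and count plaques on the propagation strain.
5. Accept as hosts those whose rise exceeds titration error and the sterile control in two independent, duplicated experiments.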